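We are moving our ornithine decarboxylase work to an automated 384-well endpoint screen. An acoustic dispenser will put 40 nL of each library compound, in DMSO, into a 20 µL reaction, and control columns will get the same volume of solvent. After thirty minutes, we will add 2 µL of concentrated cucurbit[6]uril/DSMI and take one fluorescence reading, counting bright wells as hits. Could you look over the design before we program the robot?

Add a dilution transfer before the reading. Your reactions contain 0.2% DMSO, which competes with DSMI for cucurbit[6]uril and halves fluorescence near 0.056%. Expect to lose roughly three quarters of your signal, so even true hits will look dim. Solvent-matched columns cannot recover that contrast.

Have the robot dilute each reaction at least 40-fold into a second plate containing reporter, reaching 0.005% DMSO or less, and read promptly. That ceiling is approximate, so confirm it with a solvent titration, and check with matched standards that the diluted putrescine remains measurable.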